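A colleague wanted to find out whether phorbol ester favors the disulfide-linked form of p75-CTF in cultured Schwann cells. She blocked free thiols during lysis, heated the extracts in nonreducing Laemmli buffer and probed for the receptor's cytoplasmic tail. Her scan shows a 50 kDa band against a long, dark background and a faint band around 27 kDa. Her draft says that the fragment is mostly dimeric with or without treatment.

That conclusion should wait for a rerun. With no reductant, p75-CTF can spread up the lane at the expense of monomer, probably as aggregates, even after thiol blocking. She should prepare fresh aliquots identically in Laemmli buffer containing 1% β-mercaptoethanol. This is a fifth of the usual dose, enough to remove the smear yet mild enough to keep the transmembrane Cys257 bond. The figure comes from a single laboratory, so she should use less if the dimer vanishes or slightly more if the background lingers. Even clean lanes will support only a comparison between treatments.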